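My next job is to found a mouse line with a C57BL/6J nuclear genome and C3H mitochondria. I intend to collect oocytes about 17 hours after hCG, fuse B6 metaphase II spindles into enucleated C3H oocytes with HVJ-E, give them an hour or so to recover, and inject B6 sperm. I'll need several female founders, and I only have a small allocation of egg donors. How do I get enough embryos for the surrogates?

With so few donors, I need to rethink when the sperm goes in. Fusing and resting first lets some oocytes slip into anaphase unfertilized. That order also costs around one normal zygote for every five surviving oocytes, whereas injecting beforehand gives nearly the yield of ordinary ICSI.

So I'll inject the whole C3H oocyte and put it directly into 2.5 µM cytochalasin B for 5–10 minutes. Then I'll remove its spindle, pick up a B6 karyoplast, expose half of it to HVJ-E for 40–60 seconds, and press it against the recipient membrane under the zona for 3–5 minutes. After fusion come a thorough mHTF rinse and KSOM.

Other labs don't all get the same answer, so I want my own numbers. If the allocation allows, I'll share the first few collections among the two orders and ICSI alone, logging deaths separately and scoring survivors for two pronuclei plus a second polar body. A steady lead for injection first will settle it. If I can't spare the oocytes for that, I'll inject first and transfer at once.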